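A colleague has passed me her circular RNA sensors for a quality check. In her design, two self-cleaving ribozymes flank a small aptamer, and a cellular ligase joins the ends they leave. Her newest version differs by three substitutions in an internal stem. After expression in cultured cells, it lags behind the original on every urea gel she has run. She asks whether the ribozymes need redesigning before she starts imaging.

Ribozymes make these ends, but the product is still a small ring that urea may not fully unfold. As with tRNA intron circles, a substituted stem could change mobility without adding a nucleotide. That puts folding, or perhaps modification, at the top of my list, unconfirmed. I have no grounds yet to blame the cutting. I will copy both sensors into cDNA, amplify across the ligation point with divergent primers, and compare the sequences with the intended joins. If they match, I will tell her the lag gives no reason to rebuild the ribozymes.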